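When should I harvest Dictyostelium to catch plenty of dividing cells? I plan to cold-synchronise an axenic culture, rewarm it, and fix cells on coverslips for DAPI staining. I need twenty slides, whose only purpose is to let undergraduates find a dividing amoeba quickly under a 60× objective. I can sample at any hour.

Best answer: Choosing a time after a synchronising shock takes care if visible division is meant to stand for normal gene expression. Transcripts peak early, and cold probably distorts the first cycle, so an M/S signature centred there can pick out growing cells instead. That job calls for 5–7 hours, ahead of the second division, against 3 hours.

Your slides only need to show division itself, and for that the obvious choice is right. Most cells divide within 2–3 hours of release, while the wave near 8 hours is more spread out. Use the first wave. Watch a live coverslip after rewarming, and fix your twenty as dividing cells become common.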